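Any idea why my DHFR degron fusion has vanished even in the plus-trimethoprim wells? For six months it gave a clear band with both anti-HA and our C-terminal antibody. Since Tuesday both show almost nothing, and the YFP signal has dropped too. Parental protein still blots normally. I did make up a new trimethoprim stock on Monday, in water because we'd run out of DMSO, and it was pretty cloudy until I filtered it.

Your new trimethoprim stock is almost certainly the cause. The free base dissolves in water to only about 0.4 mg/ml, so the cloudiness was undissolved drug, which you then filtered out. Your plus wells are getting much less than intended, and the degron is destroying the fusion as designed. That explains the timing and the loss of both epitopes and YFP together.

1. Discard the aqueous stock and any medium made with it.
2. Borrow some DMSO and make a 10 mM stock, which is 2.9 mg/ml of the free base, or match your previous concentration. It should be completely clear. Freeze aliquots at −20°C, protected from light. Filtering is generally unnecessary with sterile DMSO.
3. Treat cells with fresh stock at your usual dose, typically 1 to 10 µM, beside a vehicle control. Include an old DMSO aliquot if you can find one.
4. Check YFP after four to six hours, when it should be starting to rise, and blot at 24 hours. Recovery takes time because the protein has to be made again.

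If you can't get DMSO, trimethoprim lactate is much more soluble in water, though you need to adjust for its higher molecular weight. I wouldn't compensate by adding more of Monday's stock, since its concentration is unknown.

Should fresh drug fail to restore the signal within a day or two, check that the powder is the same one you used before, then test an early-passage vial alongside your current cells. Recovery in only the thawed cells would point to silencing or loss of the construct.

Treat all plus-trimethoprim samples since Monday as partly or fully depleted, and repeat those experiments. If you normally maintain the line in trimethoprim because the fusion supports growth, thaw a fresh vial anyway, as these cells have been under selection to cope without it.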